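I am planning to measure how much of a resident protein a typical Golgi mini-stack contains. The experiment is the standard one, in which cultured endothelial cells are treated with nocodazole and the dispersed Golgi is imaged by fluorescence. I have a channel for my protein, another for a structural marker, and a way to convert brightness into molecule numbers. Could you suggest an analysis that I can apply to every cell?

A quick average over fluorescent objects could overstate your answer by around 50%. Dispersal does not necessarily yield only single mini-stacks, and in endothelial cells roughly every second object appears to be a stable dimer. Changing the dose or timing cannot be assumed to remove them.

The remedy is to normalize by estimated stacks.

1. Define objects in the deconvolved structural channel, retaining touching pairs as one.
2. Obtain each object's long-axis length, L, and its molecule number after background subtraction.
3. Choose a unit length, l. Your own electron microscopy is best, and 0.6 μm is a reasonable opening value.
4. Score each object as n = max(1, round(L/l)). Scores above two may signal incomplete dispersal and deserve a look.
5. Within each cell, divide the objects' combined molecules by their combined n.

This may not apply to every culture, as experience varies among labs. Test it by resolving some long objects with super-resolution and asking whether they contain double the protein of short ones. If they don't, present the two groups separately. State your dimer proportion and how strongly l and thresholding affect the result.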